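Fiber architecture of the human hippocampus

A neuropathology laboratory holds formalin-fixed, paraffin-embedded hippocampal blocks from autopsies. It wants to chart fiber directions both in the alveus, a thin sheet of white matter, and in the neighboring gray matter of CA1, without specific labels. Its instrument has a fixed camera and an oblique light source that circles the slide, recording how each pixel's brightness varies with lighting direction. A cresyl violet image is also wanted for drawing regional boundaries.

Scan the sections while they are still in paraffin, and stain them afterward. This measurement, computational scattered light imaging, relies on refractive index differences, which wax probably increases around fibers, including unmyelinated ones.

Routine histology begins by removing wax with xylene, but this makes an unstained section almost transparent. The alveus would still give a convincing map while CA1 orientations vanished into noise. Staining brings back only some of them, whichever stain is chosen.

1. Cut sections at about 5 µm, float them onto glass, and dry them. Stay below the wax's melting point as a precaution.
2. Keep the slides away from xylene, alcohols, stains and solvent-based mountants.
3. Clean the bare glass, because dust and scratches produce artifacts.
4. Set the exposure on the waxed section. It may need a tenth or less of the time used for stained slides, whose settings can saturate the camera.
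5. Illuminate at about 45° and record a full circle in 10–15° steps without changing exposure.
6. Divide each image by a blurred, normalized image of a diffuser lit from the same angle.
7. Locate pairs of peaks roughly 180° apart in each pixel's profile. Each pair gives an in-plane orientation of (φ₁ + φ₂)/2, modulo 180°. Several pairs indicate crossings.
8. Inspect CA1 itself before removing any wax. Look for clear peak pairs and locally coherent orientations that recur in adjacent sections.
9. Dewax, stain and rescan for anatomical reference. Orientations in the alveus should agree between scans.

Compare specimens only at the same preparation stage, and remember that oriented structures other than axons also contribute. The gray matter advantage has limited, mostly qualitative support, and a brighter image does not guarantee more accurate angles. Use neighboring sections to check the benefit and to test any change in drying or mounting.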